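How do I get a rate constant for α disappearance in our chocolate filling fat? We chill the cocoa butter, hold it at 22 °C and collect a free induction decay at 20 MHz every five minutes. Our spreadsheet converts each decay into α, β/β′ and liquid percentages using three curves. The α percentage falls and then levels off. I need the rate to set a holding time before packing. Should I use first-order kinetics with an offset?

Check that plateau first. With one curve per phase, the α Gaussian can absorb misfitted β/β′ signal, inventing up to roughly a quarter of the total and distorting your rate. A fitted α time constant of 8–10 µs is suspicious.

Repeat the hold, recording about 100 µs of free induction decay plus CPMG echoes through the liquid decay. Fit everything by non-negative least squares, varying only amplitudes.

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 20 linear, only 11–13 µs |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 40 linear, 0.145–0.190 rad/µs |
| Also β/β′ | exp(−t/T) | 100 logarithmic, 17–45 µs |
| Semisolid | exp(−t/T) | 100 logarithmic, 50 µs–2 ms |
| Liquid | exp(−t/T) | 100 logarithmic, 2 ms–1.2 s |

Optimise B on tempered fat, then freeze it (typically 0.060–0.067 µs⁻¹). Divide summed α amplitudes by the total at each time, and fit your kinetics to replicate runs.

The rate will be approximate, and a few percent of α may still be spurious. Check the plateau by diffraction before choosing a holding time.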